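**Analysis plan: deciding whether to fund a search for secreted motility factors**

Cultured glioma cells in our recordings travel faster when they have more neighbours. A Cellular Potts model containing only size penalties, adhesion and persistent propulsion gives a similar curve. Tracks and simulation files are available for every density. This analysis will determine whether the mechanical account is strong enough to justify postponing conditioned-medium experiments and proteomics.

Simulated speeds come from the centroids of labelled pixel sets, which are updated one pixel at a time. Size penalties do not guarantee that a set stays joined. A driven cell can thus disperse through its neighbours while leaving a plausible track, and our funding decision could rest on impossible motion.

We will first inspect dense runs with distinct cell colours and calculate the proportion of disconnected cells at each density, correcting for periodic boundaries. The main test will be an otherwise identical series with connectivity enforced. We will confirm realistic movement of isolated cells, retune if required, and cover plausible propulsion and adhesion values, since it is unclear which settings are vulnerable.

If the increase is lost or inverted once fragmentation stops, the original match will carry no weight in the decision. If it remains, we will also require persistence time to follow the recordings, treating a rise in speed alone as a warning.

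Passing both tests would justify prioritising contact mechanisms. Excluding secreted factors would still need experiments, so the conditioned-medium work will stay in the budget.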